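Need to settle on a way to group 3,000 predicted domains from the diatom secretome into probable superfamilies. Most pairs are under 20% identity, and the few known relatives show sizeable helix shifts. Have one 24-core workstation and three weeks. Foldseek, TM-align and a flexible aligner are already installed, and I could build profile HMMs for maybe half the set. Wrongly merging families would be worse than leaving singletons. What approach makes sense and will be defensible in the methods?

I'd build conservative clusters from rigid structural comparisons, then merge them only with independent evidence.

- Trim signal peptides and low-confidence tails, check domain boundaries against PAE, and set aside models with mean pLDDT below 70.
- Run Foldseek all against all for a quick first pass, then TM-align on all 4.5 million pairs. Even at one second each, that takes just over two days on 24 cores.
- Start by requiring a TM-score of at least 0.5 under both length normalizations and 70% coverage of both domains. Tighten this using SCOPe or CATH controls, including different superfamilies within one fold, and report false merges on held-out superfamilies.
- Cluster by complete linkage, since single linkage lets one bad match join two families.
- Call groups probable superfamilies when supported by HHsearch (about 95% probability over most of the domain) or distinctive conserved features. Label the rest structural groups.

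Reserve the flexible aligner for reviewing borderline pairs. Keep its residue matches, but judge them by length and the RMSD from one rigid fit of the original coordinates, because even limited bending also makes unrelated domains fit. Your known relatives will show whether helix shifts cause splitting. If they do, try average linkage and recheck false merges.

Allow a week each for preparation and computing, calibration, and inspection. Check repeats and small cysteine-rich domains by hand, and report cluster stability when the TM-score cutoff moves by 0.05.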